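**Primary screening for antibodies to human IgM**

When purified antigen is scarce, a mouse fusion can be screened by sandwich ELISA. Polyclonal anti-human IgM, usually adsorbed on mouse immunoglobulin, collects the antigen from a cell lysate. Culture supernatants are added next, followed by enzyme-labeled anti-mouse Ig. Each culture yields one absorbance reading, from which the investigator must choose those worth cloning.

The adsorbent deserves attention, because mouse immunoglobulin is mostly IgG. Capture antibodies that recognize mouse IgM can survive adsorption, so a high absorbance may show only that a culture secretes IgM.

Run a second plate with protein G-HRP, which does not detect IgM. Coat it with F(ab')2 fragments, since protein G binds whole capture IgG. Favor cultures that are positive on both plates and require lysate, and isotype discordant ones to rescue weak IgG binders. The artifact is thinly documented, so check each serum lot with irrelevant mouse IgM in the absence of lysate.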